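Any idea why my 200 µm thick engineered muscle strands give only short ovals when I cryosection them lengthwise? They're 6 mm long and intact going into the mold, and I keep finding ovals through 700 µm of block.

Your strands are almost certainly passing through the cutting plane at an angle, probably because they curl or lift in the OCT. A flat 200 µm strand would be gone in about 200 µm of cutting. A straight one spanning 700 µm would be tilted about 5° and give profiles over 2 mm long, so much shorter ovals suggest bending.

Follow one strand through the sections you already have:

- Ovals that split, merge or appear several at a time mean it is curled or wavy. Muscle often recoils when released from its anchors, so fix it while still attached.
- One long oval moving steadily along the section means tilt. Adjust the specimen head in small steps, bringing the deeper end toward the blade.
- A nearly round profile that barely moves means you're cutting across it, so check which way the block was mounted.

For the next batch, I'd fix the strands on their posts, or pinned at their original length, in 4% PFA for 30 to 60 minutes. Cryoprotect in 30% sucrose overnight, give them 15 to 30 minutes in OCT, and only then release them. If you need unfixed tissue, hold it at length during freezing.

Strands can drift in a mold, and just 2° of tilt costs you every full-length section, so embed them on a surface the blade has already cut. Freeze plain OCT on the chuck, section it flat, lock the head angle and mark the chuck's rotation. Lay the strand straight with its whole length touching, cover with a little chilled OCT and freeze immediately, without melting the bed. Retract the head, reseat the chuck at its mark and let the temperature settle. Fixed strands already in blocks can be re-embedded this way too. Keep them cold, pare off the old OCT and soften them only enough to settle. Practice on a spare and check its morphology.

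Approach without coarse trimming. At 10 µm you have only about twenty sections, so collect them all. A dot of tissue marking dye at each end helps you see whether both ends are arriving together.

If they still won't lie flat, set them straight in a thin slab of 2% agarose before the sucrose step. For fiber alignment or sarcomeres, a cleared whole mount on the confocal may be easier than sectioning.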